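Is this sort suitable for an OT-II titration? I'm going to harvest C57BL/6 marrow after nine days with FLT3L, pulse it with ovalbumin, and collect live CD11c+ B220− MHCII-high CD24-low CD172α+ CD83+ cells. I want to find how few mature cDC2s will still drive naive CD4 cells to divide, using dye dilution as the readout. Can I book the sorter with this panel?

Yes, that panel will do the job. These cultures cause trouble when someone collects the whole MHCII-high cDC2 gate, or takes its CD83− portion as immature cDC2s. Both choices can bring along CD115+ CX3CR1+ precursors, which may account for about half of the full gate and which take up plenty of antigen while priming naive T cells badly.

You are collecting only CD83+ cells. The precursors are CD83−, so your last gate already leaves them behind and gives you the mature cDC2s you want.

Pulse the harvest with 100 µg/mL ovalbumin for 30 minutes at 37°C and wash it. Move to 4°C for a 20-minute Fc block and a 30-minute stain, then sort as you describe. Plate serial dilutions of the sorted cells with 25,000 labelled naive OT-II cells per well, and read dye dilution after three to five days.

Go ahead and book the sorter, and report the lowest effective cell number as the result for mature CD83+ cDC2s.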